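Alanine at position 505 of phospholipase D1 should merely prevent phosphorylation. For unknown reasons it reportedly abolishes resting activity too, whereas glutamine preserves it. The alanine enzyme's failure to respond to stimulation therefore overstates what the phosphate does.

In a bacterial kinase controlling polysaccharide output, replacing tail tyrosines with phenylalanine prevents their phosphorylation, but probably also breaks a contact between subunits. The mutant behaves like the phosphorylated protein, reversing the inference. In both cases, a substitution takes away more than its designer intended.

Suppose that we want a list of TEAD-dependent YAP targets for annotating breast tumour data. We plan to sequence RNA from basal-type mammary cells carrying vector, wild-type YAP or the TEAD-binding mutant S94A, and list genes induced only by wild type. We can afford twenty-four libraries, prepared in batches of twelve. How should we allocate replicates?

Every entry on this list would depend on one substitution being selective, and replication cannot remove a bias shared by all replicates. Here TEAD binding is the intended loss, like the phosphate. The additional loss, like resting activity or the subunit contact, is association with serum response factor. The list would be too long, and could confidently include IL6, which S94A fails to induce but TEAD depletion increases.

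S94A is not a TEAD-specific probe, so follow the bacterial remedy of leaving the site intact and intervening elsewhere. Use four groups: vector and wild-type YAP, each with control shRNA or shRNA against all expressed TEADs. Give each six independent cultures, three per batch. Before sequencing, verify that CYR61 and ANKRD1 fall. Then list genes whose YAP-minus-vector effect collapses under knockdown, marking intermediate cases as partial dependence or incomplete depletion.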